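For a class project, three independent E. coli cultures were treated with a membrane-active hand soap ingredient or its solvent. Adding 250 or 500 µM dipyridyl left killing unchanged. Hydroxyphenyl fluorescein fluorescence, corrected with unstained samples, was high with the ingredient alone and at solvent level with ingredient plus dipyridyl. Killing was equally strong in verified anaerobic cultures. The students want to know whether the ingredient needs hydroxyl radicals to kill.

Treated counts equal control counts multiplied by the surviving fraction, so killing at each chelator dose is log10(control CFU / treated CFU). If killing requires radicals, suppressing them must shrink this value.

That inference fails when dipyridyl sustains or raises the radical signal during co-treatment. This varies among membrane-active compounds, so check each one. Here the co-treated signal reached baseline, and the usual reading applies. Killing persisted despite suppression, and the anaerobic result agrees. The students can conclude that hydroxyl radicals are probably not required.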